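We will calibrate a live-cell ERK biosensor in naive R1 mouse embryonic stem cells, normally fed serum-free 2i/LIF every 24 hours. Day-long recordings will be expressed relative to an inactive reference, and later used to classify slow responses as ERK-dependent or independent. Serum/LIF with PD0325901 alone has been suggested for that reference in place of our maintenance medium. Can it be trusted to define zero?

The reference will first be verified by immunoblot. After at least two passages of adaptation, we will sample 2i/LIF, serum/LIF with 1 µM PD0325901, and uninhibited serum/LIF at 2 and 24 hours after feeding. Phospho-ERK and total ERK will be probed on a single membrane.

An unverified 2i reference risks subtracting real activity. In E14Tg2a cells, CHIR99021 increases phospho-ERK despite MEK inhibition, and the signal re-emerges after approximately eight hours in serum-free 2i/LIF. Slow responses could then be misclassified as ERK-independent. PD0325901 alone in serum/LIF maintains suppression for the full day in that line. We expect similar behavior in R1, but the change of line and the inconsistency between laboratories make this a working assumption.

If neither inhibitor condition passes, we will try a higher PD0325901 concentration or shorter feeding interval and reblot. Responses will be measured against unstimulated cells in the same medium, and classed as independent only under uninterrupted suppression. Zero will be the mean sensor signal in PD0325901-only cultures that pass at both times.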